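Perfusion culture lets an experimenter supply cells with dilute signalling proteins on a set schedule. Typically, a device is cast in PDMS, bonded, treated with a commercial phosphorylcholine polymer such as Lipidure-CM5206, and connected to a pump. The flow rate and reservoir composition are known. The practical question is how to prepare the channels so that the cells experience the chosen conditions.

How much protein passes through coated PDMS depends on the solvent that carried the coating. Pure ethanol is tempting because it preserves channel shape, yet it can leave walls about as sticky as untreated ones. A chloroform-rich mixture gives blocking that withstands ethanol washing and heat sterilisation, probably because polymer enters the swollen surface and is caught there.

Work under a fume hood with glass and PTFE equipment. Make a 0.5 wt% solution in 1:9 (v/v) ethanol/chloroform, which takes about 7.1 mg of polymer per millilitre of solvent. Pass it through the bonded channels, avoiding surfaces intended for cell attachment. Choose a contact time that causes no lasting distortion or delamination in a spare device. Because chloroform harms cells, dry until the shape recovers and weight loss stops. Finish with sterilisation and a buffer rinse.

Support for this recipe is narrow, so verify it. Perfuse fluorescent albumin for three hours through untreated, ethanol-coated and mixture-coated channels, then rinse and image them identically. Expect only the last to be clearly dimmer.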